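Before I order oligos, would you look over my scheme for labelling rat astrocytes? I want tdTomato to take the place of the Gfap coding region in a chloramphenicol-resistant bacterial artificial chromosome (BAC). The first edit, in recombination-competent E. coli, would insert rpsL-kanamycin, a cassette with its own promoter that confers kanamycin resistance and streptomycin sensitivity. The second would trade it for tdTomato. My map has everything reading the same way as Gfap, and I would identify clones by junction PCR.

Order a second primer pair so that you can also insert the cassette backwards. At human transthyretin in BAC RP11-571I2, an rpsL-kanamycin design opposing the gene gives stable E. coli clones, whereas one following the gene fails. That is not established for rat Gfap, but if it carries over, your single design would leave you with nothing to exchange.

Keep the same 50-base homology arms flanking the coding region, and swap the primers' 24-base cassette-binding segments between them. Make both products with fresh reagents, electroporate them separately into one batch of induced cells, and plate on kanamycin plus chloramphenicol. Test equally many colonies from each across both junctions, using primer pairings suited to each direction.

Move positive BACs into streptomycin-resistant DH10 under the same selection to separate them from unedited copies. After regrowth, require the expected restriction pattern on a pulsed-field gel and sensitivity to streptomycin.

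Take forward whichever version passes, or either if both do, and exchange its cassette for tdTomato reading in the direction of Gfap.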